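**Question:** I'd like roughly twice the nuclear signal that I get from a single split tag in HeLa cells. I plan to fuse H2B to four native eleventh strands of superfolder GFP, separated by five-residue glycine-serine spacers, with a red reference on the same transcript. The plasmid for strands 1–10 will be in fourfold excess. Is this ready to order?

**Best answer:** You are expecting more response from more of a partly hydrophobic peptide, and such materials sometimes disappoint at high loading. A greasy antibacterial peptide, for instance, can clear bacteria around an agar well at a low dose and fail at a high one, for unknown reasons.

In an array, the danger requires repeats that make one another unavailable. Native mNeonGreen3A strands probably do so by sticking together: four give only about 1.3 times the signal of one, so they need their tails trimmed and charged variants screened as arrays.

Your strand comes from superfolder GFP, whose native repeats work with exactly these spacers. Expect two to three times the single-tag signal, which meets your goal. Order it as designed, and transfect at your planned ratio with total DNA held constant.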